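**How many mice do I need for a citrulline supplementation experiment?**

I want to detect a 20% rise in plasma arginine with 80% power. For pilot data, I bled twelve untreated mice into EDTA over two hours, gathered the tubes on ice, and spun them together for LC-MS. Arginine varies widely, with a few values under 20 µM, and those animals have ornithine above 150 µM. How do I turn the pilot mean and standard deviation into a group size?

**Best answer:** Repeat the pilot first, because both inputs may describe what happened in your tubes. Two hours on ice can leave mouse blood with exactly this pattern, probably because arginase converts arginine to ornithine. Fasted, chow-fed mice should have roughly 100 µM arginine, with less ornithine. Uneven losses lower the mean and distort the spread, so no fixed factor will repair your data.

Put a centrifuge at the bench and spin each EDTA tube as soon as it is drawn. Quick-freeze the plasma, record the elapsed time, and store it at −80°C. Have it deproteinized promptly on thawing, since plasma also contains arginase.

Then, for a two-sided 5% test with 80% power, use n ≈ 16 × (SD/Δ)² per group, where Δ is 0.20 times the new mean. Process the main experiment the same way.

The evidence for this artifact is preliminary, and its frequency is unknown. You can check it by splitting several new draws between immediate separation and your original hold.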